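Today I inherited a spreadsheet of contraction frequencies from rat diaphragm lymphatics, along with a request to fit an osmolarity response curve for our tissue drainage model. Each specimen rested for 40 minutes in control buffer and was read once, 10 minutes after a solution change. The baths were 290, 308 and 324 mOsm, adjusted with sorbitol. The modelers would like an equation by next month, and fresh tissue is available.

Any curve I fit here will contain two effects, because sorbitol dose rose with osmolarity. Merely replacing 16.5 mM glucose with sorbitol takes about a fifth off the frequency, and replacing 33 mM takes about half. The slope would probably be too steep, even after normalization. I need new recordings.

1. I will check glucose first, comparing the levels planned for resting and testing with about 5 mM. Concentrations in the low twenties can markedly inhibit mouse popliteal vessels, so I want evidence that mine are harmless.

2. If 16.5 mM glucose is acceptable, I will combine it with 119 mM NaCl, 5 mM KCl, 25 mM HEPES, 2 mM CaCl₂ and 2 mM MgCl₂ at pH 7.4. Lower glucose would need its own validation.

3. I will split this stock and add 1, 16.5 or 33 mM mannitol for about 290, 308 or 324 mOsm, then measure each. NaCl stays fixed, since removing it can almost stop contractions.

4. To validate the swap, I will film 5 minutes at 37°C in non-suppressive glucose-only solution, followed by 20 in the mannitol control at the same osmolarity. My usable window lasts as long as these vessels match others left without mannitol.

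5. I expect only about 20 minutes, so the old 40-minute rest must move into glucose-only solution. Each specimen then gets 5 minutes of mannitol baseline and one 15-minute test.

6. I will count every minute, comparing against baseline and time-matched mannitol controls. At 290 mOsm, the rate should peak near 5 minutes and fall below baseline by about 14, so a lone 10-minute reading could miss both phases.

The modelers will get separate early and late fits, labeled as acute rat diaphragm responses. Hyperosmotic slowing varies between labs, and high mannitol doses are not proven wholly inert, so extending the model to other tissues or longer times will require fresh validation.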